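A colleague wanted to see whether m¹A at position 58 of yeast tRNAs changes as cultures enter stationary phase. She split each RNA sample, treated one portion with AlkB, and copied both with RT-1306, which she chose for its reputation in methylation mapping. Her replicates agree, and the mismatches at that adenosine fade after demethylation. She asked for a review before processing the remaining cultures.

Her enzyme choice is sound. A reputation misleads when it was earned on a different modification. Had she been mapping m³C, success at m¹A would have been no reason to favor RT-1306, and ProtoScript II, which bypasses and miscopies m³C well, would have been the starting choice. Her target, however, is m¹A, the very base that RT-1306 was evolved to read. She should process the remaining cultures in the same way and compare the AlkB-sensitive mismatch rates between growth phases as a relative measure of methylation.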